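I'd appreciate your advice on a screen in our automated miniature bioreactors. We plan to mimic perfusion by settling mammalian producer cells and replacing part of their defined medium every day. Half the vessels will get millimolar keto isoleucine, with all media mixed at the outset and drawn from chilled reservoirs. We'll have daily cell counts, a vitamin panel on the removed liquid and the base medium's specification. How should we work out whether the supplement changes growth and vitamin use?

The most valuable addition to your plan is a riboflavin measurement on each reservoir. Keto isoleucine can lower this vitamin in refrigerated, cell-free CHO medium, by more than half of its LC-MS signal at 10 mM. Your formulation could show a larger or smaller gap, or none. If you rely on the specification, whatever is missing will be counted as uptake at every exchange.

1. Before the screen, prepare both media and sample them immediately and after the longest planned hold. Include covered portions and portions exposed to your normal lighting.

2. Quantify riboflavin by standard addition. Spike aliquots at several known levels, extrapolate the response line to zero signal, and take the magnitude of the concentration intercept, allowing for dilution.

3. During the run, sample each reservoir whenever you exchange medium. If you replace a fraction f, the concentration at the start of the next interval is Cstart = (1 − f) × Cold + f × Cfresh. Cold is the level in the removed liquid, and Cfresh is that day's level in the vessel's own reservoir.

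4. Put a cell-free vessel of each medium through the same schedule to estimate L, the concentration lost per interval without cells.

5. Calculate q = (Cstart − Cend − L)/(mean viable cell density × interval length), where Cend is measured just before the next exchange.

6. If the reservoirs differ, try covering them when only lit samples decline. When covered samples also decline, try dosing the keto acid at each exchange or replenishing riboflavin. Reassay to find out whether the gap has closed.

7. Compare growth at equal riboflavin levels. A difference that survives matching is not due to a riboflavin shortage.

Run the reservoir check first, and keep your present recipe if the two media stay level for the full length of the screen.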